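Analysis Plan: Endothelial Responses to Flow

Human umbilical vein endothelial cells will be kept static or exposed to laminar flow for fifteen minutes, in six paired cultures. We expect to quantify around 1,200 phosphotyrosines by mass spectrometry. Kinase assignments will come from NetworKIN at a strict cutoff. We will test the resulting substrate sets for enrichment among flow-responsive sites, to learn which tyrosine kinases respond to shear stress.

We will use the strict cutoff as intended, at a likelihood ratio of 1. Stringency makes kinases harder to distinguish when human tyrosine kinase substrates are predicted with GPS 5.0, whose sets overlap more at a 4% false-positive rate than at 15%. Our assignments come from NetworKIN, where tightening separates the sets. Going from loose to strict there cuts the proportion of strongly overlapping tyrosine kinases by about half, so a parallel analysis at a loose cutoff is unnecessary.

Many phosphotyrosines will lose their assignments at this setting, and we will report the fraction retained. Close paralogs will still have many substrates in common, and we will report them jointly when their enrichment depends on those sites.

For each kinase, we will compare flow-responsive sites with the remaining quantified phosphotyrosines using Fisher's exact test, then apply the Benjamini-Hochberg correction. Candidates for follow-up will be selected from this single strict analysis.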